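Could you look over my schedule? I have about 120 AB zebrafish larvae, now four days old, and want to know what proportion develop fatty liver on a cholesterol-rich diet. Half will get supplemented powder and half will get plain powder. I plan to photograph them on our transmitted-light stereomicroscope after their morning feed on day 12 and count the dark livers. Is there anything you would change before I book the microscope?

A liver looks dark in these photographs because lipid droplets scatter the light passing through it. In cholesterol-fed larvae, that darkness becomes stronger and more consistent over two days without food. Your count therefore depends on when they last ate, and imaging after breakfast could miss roughly a quarter to a third of responders.

Book the microscope for day 14, so that you can fast them for about 48 hours. One day is little better than none, and extra cholesterol will not replace the wait.

1. From day 5, feed powder containing 4% cholesterol by weight twice daily. Give siblings identically prepared powder without the supplement.
2. On day 12, give the last meal at 09:00. Move both groups into clean, food-free water at 11:00.
3. Give nothing on day 13 or the next morning.
4. At 11:00 on day 14, anesthetize and photograph them with fixed illumination, exposure and white balance.
5. Score each liver as dark or clear, and divide its mean gray value by that of adjacent muscle. Lower ratios mean darker livers.
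6. Check that the fasted controls are clear, since prolonged starvation can itself cause fatty liver. Confirm lipid in a subset with Oil Red O.

The timing rests on small numbers of larvae, and stocks differ. Keep some from each diet in individual wells, image them at 0, 24 and 48 hours, and adopt the interval that best separates the diets. Going beyond 48 hours has no established benefit.

Report your result as fasting-associated steatosis and state the length of the fast. The photographs cannot tell you which lipid accumulated or whether there is inflammation or fibrosis.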